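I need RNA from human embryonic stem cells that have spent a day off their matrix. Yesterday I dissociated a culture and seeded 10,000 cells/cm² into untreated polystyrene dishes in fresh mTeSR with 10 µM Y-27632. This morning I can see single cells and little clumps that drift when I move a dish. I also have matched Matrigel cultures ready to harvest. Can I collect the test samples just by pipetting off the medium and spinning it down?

Yes, collect them from the medium. That approach would miss much of the population if you had used fibroblast-conditioned medium, in which sparse cells under continuous ROCK inhibition attach to untreated polystyrene and grow separately. Your cells are in fresh mTeSR, which does not support attachment to that surface even with Y-27632, probably because it lacks attachment factors supplied by fibroblasts. The drifting you see means what you think it does.

Swirl each dish and transfer its contents to a conical tube. Rinse once with PBS, add the rinse to the tube, and glance at the dish under the microscope as you would after any harvest. Spin at about 300 × g for five minutes. Resuspend the pellet and take a small aliquot for a viability count, since dissociated cells can die in suspension. Pellet the remainder and lyse it promptly.

Harvest the Matrigel cultures in the same session and use equal amounts of RNA for the comparison. The untreated dishes need no trypsin or scraping.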